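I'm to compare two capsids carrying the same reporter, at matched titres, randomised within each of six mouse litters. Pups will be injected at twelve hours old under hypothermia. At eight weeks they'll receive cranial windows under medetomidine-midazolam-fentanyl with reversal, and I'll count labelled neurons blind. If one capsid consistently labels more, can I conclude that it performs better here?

Differences between litters would be the usual objection, but randomising within them answers it.

First-day treatment and a potent drug mixture appear in one protocol, and very immature animals can die from regimens that older ones tolerate, possibly through cardiorespiratory weakness. This mixture kills mice treated before about 48 hours, 12-24 hours after they wake, so it normally pushes injections back to 48-72 hours.

For that to happen, the drugs must actually reach a newborn. Mine will only be cooled, and won't meet the mixture until adulthood. Its age limit doesn't apply to hypothermia.

I can therefore read a consistent difference as better labelling by that capsid under these conditions. I'll keep the twelve-hour injections and analyse the counts as planned.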